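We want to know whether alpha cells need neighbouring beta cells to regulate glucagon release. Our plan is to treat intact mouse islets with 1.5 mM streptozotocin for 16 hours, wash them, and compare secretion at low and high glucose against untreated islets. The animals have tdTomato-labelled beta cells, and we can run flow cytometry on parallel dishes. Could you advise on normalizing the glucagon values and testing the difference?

Ordinarily one would normalize per islet and attribute any change to missing beta cells, but that assumes the alpha cells survived. Your dose is likely to kill nearly all cell types, GLUT2 preference notwithstanding. Low glucagon could then reflect dead alpha cells, and high glucagon could reflect leakage.

Settle the dose before measuring secretion. Expose parallel dishes to vehicle, 0.5, 1.0 and 1.5 mM for 16 hours. About 1 mM is the likeliest selective condition, though the supporting evidence is slim.

Combine each dish's floating cells with its dispersed islets, add viability dye and counting beads, and count live beta, live non-beta and dead cells. Dead cells cannot be typed, as they lose tdTomato. Divide each live population's fraction of the total, dead included, by its vehicle fraction, checking that recovery is similar.

Proceed only where beta survival falls and non-beta survival holds near one. Confirm alpha cells specifically by glucagon staining. Then normalize secretion to living alpha cells and test the treatment-by-glucose interaction, with independent islet preparations as replicates.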